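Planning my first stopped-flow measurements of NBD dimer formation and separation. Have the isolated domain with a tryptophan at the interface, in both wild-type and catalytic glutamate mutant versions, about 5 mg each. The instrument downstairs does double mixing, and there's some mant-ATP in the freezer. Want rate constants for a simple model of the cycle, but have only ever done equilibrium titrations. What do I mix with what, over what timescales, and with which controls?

Start by mixing nucleotide-free mutant with Mg-ATP, which gives you dimer formation with little hydrolysis. Excite at 295 nm and collect through a 320 nm long-pass filter. Try final concentrations of 2 µM protein and 2 mM ATP, recording logarithmically from milliseconds to several minutes and averaging five shots.

Next, vary protein from 0.5 to 10 µM at saturating ATP, then vary ATP at fixed protein. A phase that accelerates with protein concentration identifies dimerization. Budget carefully, because the highest concentrations consume most of your stock.

For separation, mix preformed mutant dimers with excess ADP, or hexokinase and glucose. These dimers can separate without hydrolysis and may not outlast wild type, so record the first seconds too, moving to a fluorimeter if the decay takes many minutes. For wild type, use double mixing: add ATP, age for about 0.1 to 60 seconds, then chase with excess ADP to follow separation after hydrolysis.

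Use mant-ATP last, measuring binding over milliseconds to seconds with at least fivefold excess nucleotide, and release with an unlabeled ATP chase. Collect above 400 nm, and remember that mant can alter the rates.

Run protein against buffer for bleaching, against ADP for binding without dimerization, and free tryptophan against ATP for inner filtering. Keep temperature and free magnesium constant. Fit globally to binding, dimerization and separation steps, since second-order association is not a single exponential, and check the model against your titrations and steady-state ATPase rate.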